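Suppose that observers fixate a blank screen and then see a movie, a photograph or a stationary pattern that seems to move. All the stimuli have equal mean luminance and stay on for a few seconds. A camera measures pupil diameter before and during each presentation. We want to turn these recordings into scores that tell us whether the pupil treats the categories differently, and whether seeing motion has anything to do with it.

Write the baseline-corrected diameter for category c as d(t) = L(t) + S_c(t), where L is the shared onset response and S_c is specific to the category. Subtracting one category from another cancels L, so there is no need to wait for it to end.

Discarding the first second assumes that the S terms do not yet differ. They can, however, separate at about 350-500 ms, with illusions producing a brief constriction while movies and photographs produce dilation.

For a presentation lasting T seconds, let E be the mean before a cut at time k, and F the mean after it. The overall mean is

M = [k × E + (T − k) × F] / T.

Reporting only F gives the early dip no weight, so constriction followed by recovery can pass for simple dilation. Use M as the primary score, with the same window for all conditions. The brief shared stretch only slightly dilutes differences. To exclude it, locate the end of overlap in pilot traces.

Negative and positive values can cancel in M. Therefore also fit d = a + b × t over roughly 400-650 ms and compare b within observers. A negative b reveals constriction.

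As T grows, a transient's weight shrinks. For long presentations, add prespecified early and late means, split perhaps at two seconds. Show full traces, state whether dropping the first second changes the conclusion, and check absolute plateaus, since dilation is limited near 8 mm.

Finally, S includes responses to physical features. Pair illusions with non-illusory patterns of similar luminance, colour and shapes, ideally also contrast and spatial frequency. Collect motion ratings afterwards, then compare observers who did and did not see the same image move, confirming similar gaze stability. Call the difference perceptual only with that support.

Evidence for these timings and for a perceptual cause is thin. Overlap does not prove that the light reflex has ended, and it may dominate longer after brighter onsets, so pilot your display.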